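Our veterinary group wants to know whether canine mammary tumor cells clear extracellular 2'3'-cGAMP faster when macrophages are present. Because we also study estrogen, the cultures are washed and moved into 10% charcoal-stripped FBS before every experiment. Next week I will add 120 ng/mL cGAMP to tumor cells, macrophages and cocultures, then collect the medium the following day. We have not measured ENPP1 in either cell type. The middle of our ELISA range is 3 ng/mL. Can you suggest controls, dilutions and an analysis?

Your existing medium should suit this question well, because cGAMP is likely to persist in it unless the cells bring active ENPP1. Normal FBS contains a soluble form of that enzyme, and it is natural to suppose that a treatment for removing hormones would leave it working. In fact, stripped FBS can lack the activity. Assuming a large serum background would lead you to dilute too little and to blame the medium for losses caused by cells.

1. Set up the three culture types plus wells containing only medium. Keep the number of each cell type the same alone and in coculture. Wash carefully, as traces of normal serum can mimic cellular degradation.

2. Prepare each condition with vehicle and with an ENPP1 inhibitor, given half an hour before cGAMP. Do not put inhibitor in every well as a preservative, since it would hide the clearance you are studying.

3. Add the cGAMP, and collect medium at once and about 20 hours later.

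4. Dilute every sample fortyfold, which is 120 divided by 3. Medium-only and fully inhibited wells should finish close to where they began. Because your cells are uncharacterized, also assay their overnight samples at a fourfold dilution.

5. Work out the surviving fraction for each well as its final concentration divided by its first. Divide that by the surviving fraction in medium alone, and subtract the answer from one to obtain the loss attributable to cells.

6. Compare the cultures. If tumor cells leave cGAMP intact, while wells with macrophages show a loss that the inhibitor prevents, macrophage ENPP1 is the likely source. If the inhibitor does not help, consider uptake or weak inhibition of the canine enzyme.

Try the medium-only incubation this week. Stability has been described for only one commercial stripped serum, and other processes or lots may differ. If much of the spike disappears, change lots before using your cells.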